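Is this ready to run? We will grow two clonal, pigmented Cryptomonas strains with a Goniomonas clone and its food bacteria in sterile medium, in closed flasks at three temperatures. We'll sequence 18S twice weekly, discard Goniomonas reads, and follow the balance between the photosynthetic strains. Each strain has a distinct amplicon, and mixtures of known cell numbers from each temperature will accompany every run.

Unequal gene copy number is the standard objection, and your known mixtures address it.

Your filter does resemble one that causes trouble, where a label is trusted in a mixture containing unsuspected bearers of it. Immunologists overcount abdominal macrophages in mice this way, because apparent dendritic cells share their marker, CD115. In reservoir water, colourless cryptophytes probably hide under photosynthetic genus names, so discarding CRY1 and Goniomonas can still overstate phototrophs, and cells must be scored for plastids.

For that to happen, there must be an unidentified cryptophyte in the sample. Your sterile medium receives just three known clones, and the only colourless one has its own recognisable sequence.

Go ahead as planned. Match reads to the three strains, drop Goniomonas, calibrate against your mixtures, and plot the ratio of the two Cryptomonas strains at each temperature.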